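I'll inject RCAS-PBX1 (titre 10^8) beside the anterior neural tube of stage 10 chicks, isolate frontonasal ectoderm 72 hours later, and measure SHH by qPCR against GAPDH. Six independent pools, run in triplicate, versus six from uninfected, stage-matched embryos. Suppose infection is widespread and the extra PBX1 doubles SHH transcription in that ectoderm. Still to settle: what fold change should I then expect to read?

The measured ratio depends on whether anything besides PBX1 separates the two sets of pools. Because the controls are uninfected, injection or retroviral infection could itself alter SHH. To erase the doubling, that effect would have to halve SHH relative to GAPDH, and to mimic it, it would have to double the ratio. RCAS generally spreads through chick tissue with little toxicity, the injection precedes collection by three days, and stage matching limits differences due to developmental delay. An effect that large is unlikely in normally formed embryos. An RCAS-GFP group would help establish specificity, but its absence gives no reason to predict a different number.

The signal could also be diluted or lag behind transcription. However, infection is widespread and the doubling is specified for the ectoderm being collected, so no further discount for uninfected cells is needed. Transcript turnover over hours should let SHH mRNA approach its new level within this interval. Comparable amounts of SHH-negative tissue in both groups would largely cancel in the ratio, provided dissections are consistent and exclude SHH-rich forebrain.

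The expected reading is therefore about twofold relative to uninfected embryos. With stable GAPDH and near-complete amplification efficiency, that corresponds to a ΔΔCt of about −1, meaning that normalised SHH crosses threshold one cycle earlier. Individual pools will scatter around that value, but six independent pools per group should ordinarily resolve it.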